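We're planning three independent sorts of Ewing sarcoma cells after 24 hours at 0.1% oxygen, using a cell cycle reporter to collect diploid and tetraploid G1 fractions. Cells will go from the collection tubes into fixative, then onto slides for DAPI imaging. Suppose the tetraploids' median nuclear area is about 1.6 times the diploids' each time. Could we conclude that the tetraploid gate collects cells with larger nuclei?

Your comparison group has been through a severe stress, and the consequences of a stress can unfold long after it ends. Diploids sorted after this much hypoxia can develop enlarged nuclei over six to ten passages in normal oxygen, possibly because later divisions fail. Used as a baseline at that stage, they can make a real size difference seem to vanish.

That change needs living cells and time to grow, however. Yours go straight into fixative, at a stage when exposed diploids still have normal nuclei. The DNA content that you sort on and the area that you measure describe essentially the same moment.

So yes, the conclusion would hold, and 1.6 is about what doubling nuclear volume at constant shape predicts. Compare the two fractions directly, show their distributions, and report the median ratio for each sort.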